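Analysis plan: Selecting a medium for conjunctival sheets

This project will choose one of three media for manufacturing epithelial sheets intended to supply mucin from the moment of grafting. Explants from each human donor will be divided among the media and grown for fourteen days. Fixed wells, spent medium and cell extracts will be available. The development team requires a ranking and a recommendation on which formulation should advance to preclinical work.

Media are usually ranked by final goblet cell staining or mucin release, but this could reward a formulation that merely preserves old stores. Both signals can survive the loss of MUC5AC transcript and nearly all full-size protein. We will therefore establish continuing production before ranking.

Each donor's dispase-isolated epithelium, frozen for RNA and protein on day 0, will be the reference. Without it, a first-week collapse could resemble a stable plateau. Sister outgrowths will be sampled without their explants on days 7 and 14.

The primary outcome will be retained MUC5AC expression, 2^−(ΔCq of outgrowth − ΔCq of day 0), provided RT-qPCR efficiencies approach 100%. ΔCq is the MUC5AC Cq minus the mean for CYC1, ATP5B, RPL13A and TOP1, whose stability we will verify. Nondetection will count only if references and baseline target amplify.

Stored and released mucin will be measured separately by UEA-1 enzyme-linked lectin assay, which is not MUC5AC-specific. Collection windows will match, and values will be divided by total cell protein. Each will be compared across harvests, and their ratio will not qualify a medium.

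Reduced lysates will be resolved on 3–8% Tris-acetate gels and blotted for MUC5AC. Only signal from about 500 kDa upward, per microgram loaded, will count, because 100–200 kDa bands, MUC2 and MUC6 can persist regardless.

Separate counts of round and elongated MUC5AC-positive cells, with CK13 and MUC1 staining, will be descriptive.

A medium will qualify if transcript is quantifiable, full-size protein is clear, and these, storage and secretion are maintained from day 7 to 14. Because evidence is sparse and validated limits are lacking, sister-culture variation will define permitted declines, and pilot donors will define minimum levels, including retention from day 0. Qualifying media will be ranked by retained expression within donors. If none qualifies, none will advance. These bulk outcomes cannot distinguish shutdown from overgrowth or predict recovery after grafting.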